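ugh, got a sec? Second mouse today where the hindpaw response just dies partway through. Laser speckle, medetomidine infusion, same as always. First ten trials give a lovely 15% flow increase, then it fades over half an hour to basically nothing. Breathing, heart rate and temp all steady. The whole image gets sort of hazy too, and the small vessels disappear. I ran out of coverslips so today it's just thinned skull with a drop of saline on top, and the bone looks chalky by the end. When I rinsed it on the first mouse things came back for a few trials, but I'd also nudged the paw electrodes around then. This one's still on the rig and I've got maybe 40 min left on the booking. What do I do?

Your skull is almost certainly drying out. Thinned bone turns chalky and scatters light as it dries, hiding both small vessels and the flow response. Get it wet and keep it covered.

1. Flood it with warm saline now and let it soak for three to five minutes. Don't scrape it or touch the electrodes.
2. Check that the small vessels are back, then run three trials. If the image and response both recover, you've separated this from the electrode nudge.
3. Stop the evaporation. Wick off the excess and cover the damp bone with mineral or silicone oil, or lay a flat piece of cling film over the saline. Failing that, build a petroleum jelly well, fill it with saline and top it up between trials.
4. Refocus, adjust the illumination if there's glare, and take a fresh baseline. You should still have about 25 minutes for trials.

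If the image clears but the response doesn't, check for a toe twitch at your usual current. If that's missing, reseat the electrodes and check the leads and stimulator battery. If the twitch is there, rest the paw for five minutes, check that the infusion is running, and retry with at least 60 seconds between trials.

If the bone stays cloudy after a second soak, I'd end the session and recover the mouse as usual, if that's the plan, rather than rush any re-thinning.

Note when you rinsed, and exclude the hazy trials in both mice based on image quality. The early clear trials should be usable, but analyse each block against its own baseline, because rewetting changes the speckle values.

For the next mouse, borrow a coverslip or seal the freshly thinned bone with a thin layer of clear cyanoacrylate before it has a chance to go chalky.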